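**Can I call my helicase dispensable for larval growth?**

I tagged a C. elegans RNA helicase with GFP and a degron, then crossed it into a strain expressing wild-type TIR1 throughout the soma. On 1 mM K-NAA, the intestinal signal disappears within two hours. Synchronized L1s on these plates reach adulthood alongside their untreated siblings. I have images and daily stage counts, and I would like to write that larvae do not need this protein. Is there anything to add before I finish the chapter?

**Best answer**

The usual approach is to pick one auxin, watch GFP vanish and trust the normal growth, but this can miss a real requirement. The same strain can reach adulthood on K-NAA and arrest on IAA. Neither auxin is consistently stronger, and GFP loss does not predict which will give the stronger phenotype. The reason is unknown, although the cells you image may not be those responsible for arrest.

Test each auxin separately before writing that sentence.

1. Prepare four conditions: 4 mM IAA, its matched ethanol control, 4 mM K-NAA and plain medium. With a 400 mM IAA stock in ethanol, the control needs 1% ethanol. Use the full dose, because some phenotypes missed at 1 mM IAA appear at 4 mM.
2. Put both your strain and its TIR1-only parent on all four. The parent checks for toxicity. A strain known to arrest can validate the plates, but cannot choose the auxin for your helicase.
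3. Follow at least 100 synchronized animals per condition, recording percent arrest and stage daily. Continue to day four to distinguish delay from arrest.
4. Inspect adult gonads, which can be abnormal even when every animal grows up.
5. Check GFP in several tissues on each auxin. Allow at least two hours, since TIR1 constructs carrying a degradable reporter can slow depletion.

If either auxin reproducibly causes arrest and the controls are healthy, the helicase is required, whatever happens on the other. If development is normal and depletion is verified on both, write "no requirement detected." Persistent or unmeasurable GFP leaves a negative inconclusive. Even invisible traces of protein may suffice, so confirm with a null allele if the chapter depends on this claim.

The evidence covers few proteins, and how often the auxins disagree is unknown. Your four conditions will show whether they do here.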